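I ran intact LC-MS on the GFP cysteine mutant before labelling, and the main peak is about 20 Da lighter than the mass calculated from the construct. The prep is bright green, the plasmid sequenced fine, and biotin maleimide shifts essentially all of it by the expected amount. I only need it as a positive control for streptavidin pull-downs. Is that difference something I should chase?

No, that is the expected mass of mature GFP. Chromophore formation loses water (18 Da) on cyclisation and two hydrogens (2 Da) on oxidation, which sequence-based calculators leave out. The green colour and clean maleimide shift show that it is folded and its cysteine is available.

Go ahead with the pull-downs, but first remove free biotin maleimide by thorough desalting or dialysis, since it competes for streptavidin. Run unlabelled GFP alongside to check for nonspecific binding. You can follow capture by looking at the washed beads under blue light.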